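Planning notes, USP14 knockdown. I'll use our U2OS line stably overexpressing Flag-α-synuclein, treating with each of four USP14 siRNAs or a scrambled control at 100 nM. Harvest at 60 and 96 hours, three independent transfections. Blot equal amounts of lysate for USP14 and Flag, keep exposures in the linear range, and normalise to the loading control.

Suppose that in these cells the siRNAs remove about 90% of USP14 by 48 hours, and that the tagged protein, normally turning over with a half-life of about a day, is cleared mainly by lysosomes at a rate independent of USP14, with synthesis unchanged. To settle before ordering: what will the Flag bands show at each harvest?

If these blots misled you despite good knockdown and even loading, the unseen step would be the choice of substrate. Overexpressed α-synuclein might saturate a USP14-sensitive proteasomal route or be diverted away from it, hiding regulation that matters at natural levels. That could limit how far you generalise, but it cannot change the prediction here. You have specified that clearance is mainly lysosomal and independent of USP14, with synthesis unchanged. Even if a minor route carried a tenth of the clearance and doubled in speed, the protein would fall by only about 9%, which a blot would barely resolve.

Timing could also produce a false negative, since the existing protein must turn over. With knockdown established by 48 hours and a one-day half-life, your harvests allow at least half a half-life and two half-lives. A real change in steady state would be roughly 30% and 75% developed, so the later harvest is adequate provided the USP14 blot confirms sustained depletion.

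Finally, 100 nM siRNA can cause off-target effects that a scrambled control would miss. These are mostly sequence-specific, so four different siRNAs are unlikely to shift Flag together, and a lone outlier should not be attributed to USP14.

Expect the normalised Flag bands to match the scrambled control at both 60 and 96 hours, with ratios near 1.0, while USP14 falls to about a tenth of control, perhaps recovering somewhat by 96 hours. The plan is sound for showing that USP14 depletion leaves Flag-α-synuclein levels unchanged in this line.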